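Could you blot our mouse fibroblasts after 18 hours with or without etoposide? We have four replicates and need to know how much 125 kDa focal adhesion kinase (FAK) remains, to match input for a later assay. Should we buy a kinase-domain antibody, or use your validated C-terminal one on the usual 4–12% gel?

A C-terminal antibody also sees related proteins, which matters whenever they run with the species being measured. Reverse transcriptase assays suffer this way when copies of the wrong template match the desired product's length. With FAK, DNA damage induces the separately transcribed 40 kDa protein FRNK while the full-length form is independently lost. Anyone claiming cleavage must therefore test whether the small band needs the parent.

Your cells may well make FRNK, but your question concerns only 125 kDa, and a 40 kDa protein adds nothing at that position. The amount remaining is the same whatever made the lower band.

Use our C-terminal antibody. We'll quantify the upper band within its linear range, normalise to total protein, and report it as a fraction of untreated.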